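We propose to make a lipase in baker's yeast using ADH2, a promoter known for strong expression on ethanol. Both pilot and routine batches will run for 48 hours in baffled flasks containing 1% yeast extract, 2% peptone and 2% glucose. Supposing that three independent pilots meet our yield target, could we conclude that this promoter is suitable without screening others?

A reputation earned under one feeding regime is being applied to another, which can fail because cells keep the imprint of earlier nutrition. The known failure for ADH2 involves glucose exhaustion in minimal medium. There, expression falls about thirtyfold short of that on ethanol alone, possibly because protein synthesis is limited, and SSA1 is the better starting point for a two-day harvest.

Your recipe, however, is a rich medium. Letting glucose run out in yeast extract and peptone is an established way to use ADH2, and the minimal-medium ranking is no reason to abandon it. Your conclusion would also rest on yields from the very process you intend to use.

I would accept that conclusion. Keep ADH2, run the three pilots, and proceed to routine batches if they meet the target.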